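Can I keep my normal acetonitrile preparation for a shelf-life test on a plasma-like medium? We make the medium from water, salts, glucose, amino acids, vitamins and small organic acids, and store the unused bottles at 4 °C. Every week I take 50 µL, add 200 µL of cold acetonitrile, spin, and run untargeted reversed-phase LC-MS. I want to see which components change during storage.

Yes, keep it. Direct acetonitrile addition is a concern with real serum or plasma, where metabolites may be carried into the pellet on proteins. Those samples can benefit from being brought to 1% formic acid beforehand. Your recipe contains no albumin, serum or other protein, and the bottles have never held cells, so acid would have nothing to release. Continue with your four volumes of solvent, centrifuge, and inject the supernatant. Prepare every time point identically, and run a blank and freshly made medium alongside so that you can separate storage changes from instrument drift.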